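When the bacterial enzymes mgLPMO10 and ScLPMO10C stall on microcrystalline cellulose with 1 mM ascorbate, fresh enzyme alone restarts the reaction, even after four hours at 50 °C in sealed, shaken tubes. Both are lytic polysaccharide monooxygenases (LPMOs), copper enzymes that cut cellulose oxidatively and need a reductant such as ascorbate. Assuming that the ascorbate has run out leads to the wrong fix. Adding more, with or without cellulose, does not restart production. Adding another 1 mM with fresh enzyme yields less than enzyme alone, especially for ScLPMO10C.

These reactions stall for lack of working enzyme, while usable reducing power and cellulose remain. The likely explanation is oxidative self-damage. Extra ascorbate may harm the fresh enzyme by generating too much hydrogen peroxide.

This applies at 50 °C to 1 µM copper-loaded enzyme, with excess copper removed, 1 mM ascorbate and 10 g/L microcrystalline cellulose in 50 mM phosphate at pH 6.0. It also holds for mgLPMO10 at 60 °C. Under these conditions, add another 1 µM enzyme at four hours, without ascorbate, and incubate for 20 hours. This restarts production, but doubles enzyme use without necessarily doubling the yield. Whether further rounds work isn't established.

Results may differ with other LPMOs, substrates, reductants or temperatures, or in longer runs, actively aerated vessels or reactions containing free copper. In those cases, or before a second restart, check what is limiting:

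1. Confirm that oxidized product has stopped rising between two time points, such as two and four hours.
2. Split the well-mixed suspension into replicate tubes. Add buffer, enzyme, reductant, or enzyme plus reductant, using the original doses and equal final volumes.
3. Incubate for about 20 hours, filter, and measure soluble oxidized products chromatographically. Compare gains over the buffer control.

If enzyme alone restarts production and does at least as well as the combination, add only enzyme. If reductant alone does so, add only reductant. If the combination does best, add both. If nothing works, check the substrate, oxygen, pH, temperature and enzyme stock.

Adding ascorbate with the enzyme remains right when you start a new reaction on pure cellulose or restart washed cellulose in fresh buffer, because no reductant carries over. When mgLPMO10 or ScLPMO10C first stalls in its original liquid under the recipe's conditions, add enzyme alone.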